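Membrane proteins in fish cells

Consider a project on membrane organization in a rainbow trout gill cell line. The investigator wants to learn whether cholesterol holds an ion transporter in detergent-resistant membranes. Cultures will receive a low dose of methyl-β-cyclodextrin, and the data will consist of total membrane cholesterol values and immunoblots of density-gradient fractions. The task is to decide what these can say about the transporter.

Fractionate treated cultures even if their cholesterol seems untouched. In mouse N2a cells, mild cyclodextrin can dislodge proteins and reduce phosphatidylcholine and sphingolipid shares without measurably lowering bulk cholesterol. Added cholesterol restores flotation nonetheless, leaving the responsible lipid unresolved.

Outcomes differ across laboratories, so test for this in trout cells. Compare vehicle, treatment, cholesterol add-back and equal recovery without cholesterol, measuring flotation and all three lipids per milligram of protein. Unless cholesterol alone declines and only add-back restores both lipid and transporter, describe any displacement simply as cyclodextrin-sensitive.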